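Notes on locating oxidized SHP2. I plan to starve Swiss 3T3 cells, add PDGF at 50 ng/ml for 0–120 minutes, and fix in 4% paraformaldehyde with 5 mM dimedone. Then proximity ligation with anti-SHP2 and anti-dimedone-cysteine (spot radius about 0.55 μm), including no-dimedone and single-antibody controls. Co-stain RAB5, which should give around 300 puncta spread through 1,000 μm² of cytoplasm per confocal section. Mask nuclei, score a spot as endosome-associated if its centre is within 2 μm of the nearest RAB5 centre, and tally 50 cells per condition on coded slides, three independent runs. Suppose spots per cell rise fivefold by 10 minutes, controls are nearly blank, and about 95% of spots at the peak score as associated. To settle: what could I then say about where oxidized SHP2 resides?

The RAB5 density matters here. At 300 puncta in 1,000 μm², could a spot land anywhere without being near one? A circle of radius 2 μm covers about 12.6 μm² and so contains 3.8 puncta on average. If these are scattered roughly at random, the chance of finding at least one is 1 − exp(−3.8), or about 98%. My 95% is therefore about what spots unrelated to endosomes would score. Clustering of RAB5 would lower that baseline somewhat, but I expect puncta throughout the cytoplasm. Coded slides and three runs would only reproduce the same chance overlap.

I could say that PDGF raises the dimedone-dependent SHP2 proximity signal fivefold by 10 minutes, consistent with oxidation of SHP2 or a close neighbour. I could not say whether that signal resides on endosomes.

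The scoring needs to change. Even a cutoff of 0.55 μm, the spot radius, would give roughly 25% association by chance, so any threshold needs its own baseline. I will record each spot's distance to the nearest RAB5 centre and compare the distribution with spots repeatedly randomized within the same cell's cytoplasmic mask, treating runs as the replicates. Random placement should give a median near 0.9 μm. Consistently shorter distances, absent for an unrelated marker of similar density and distribution, would support enrichment near early endosomes. Placing the signal on their membranes would take finer resolution or fractionation.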